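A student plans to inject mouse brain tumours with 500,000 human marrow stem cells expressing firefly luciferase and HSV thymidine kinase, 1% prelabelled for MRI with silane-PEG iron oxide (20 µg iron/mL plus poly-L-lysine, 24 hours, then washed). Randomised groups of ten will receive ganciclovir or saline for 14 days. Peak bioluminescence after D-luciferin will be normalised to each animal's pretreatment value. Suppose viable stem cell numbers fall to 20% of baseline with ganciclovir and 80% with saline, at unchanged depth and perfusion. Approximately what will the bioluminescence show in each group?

Let's ask what makes light proportional to cell number. The method works for cells with stable luciferase expression, adequate ATP, oxygen and luciferin, and a constant optical path. Our depth and perfusion are unchanged, and normalising each animal's peak to its own baseline removes fixed differences in attenuation.

Our cells differ from ordinary reporter cells in carrying iron oxide, which could absorb light or impair metabolism. But only 1% are labelled, or about 5,000 cells, and free particles have been washed away. Even silencing all of them would remove only about 1% of the starting signal, far too little to disturb this comparison.

We might also wonder whether cells killed by ganciclovir keep glowing. Firefly luciferase needs ATP and turns over within hours, so dead cells soon go dark, even though their iron may remain visible on MRI. Damaged survivors could vary somewhat in brightness, but nothing here suggests a change approaching the fourfold difference between groups.

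We should therefore see about 20% of baseline bioluminescence with ganciclovir and about 80% with saline. The treated group's normalised signal will be roughly a quarter of the control group's.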